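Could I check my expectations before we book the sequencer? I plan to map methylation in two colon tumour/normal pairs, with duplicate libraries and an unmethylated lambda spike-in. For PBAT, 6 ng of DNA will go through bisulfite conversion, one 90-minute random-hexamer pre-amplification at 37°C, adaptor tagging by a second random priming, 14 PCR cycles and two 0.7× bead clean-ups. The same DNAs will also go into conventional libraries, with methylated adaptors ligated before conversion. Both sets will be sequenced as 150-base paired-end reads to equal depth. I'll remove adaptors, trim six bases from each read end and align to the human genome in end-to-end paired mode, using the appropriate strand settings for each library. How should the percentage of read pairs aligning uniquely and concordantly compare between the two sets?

Expect a clearly lower percentage from PBAT, possibly by tens of percentage points, though the exact gap needs a pilot.

Both sets lose sequence complexity through conversion, so that won't separate them. What I wonder about is the random priming. A strand copied from one locus can anneal to an unrelated fragment and extend, giving a chimera. Would that be common enough to matter? I think so, because converted DNA is single-stranded and low in complexity, and you have 90 minutes at 37°C followed by another priming step. Conventional ligation makes far fewer such joins.

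Your pipeline won't rescue them. Trimming six bases removes the hexamer sequence but leaves internal junctions, and bead clean-ups retain long chimeras. Mates from different loci fail concordance, while reads crossing a junction fail end-to-end alignment.

I'd run a shallow pilot, align in paired mode, then realign the unmapped mates singly, using local alignment if needed. Mates landing on different chromosomes would point to chimeras. Book PBAT depth from the usable yield after deduplication.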